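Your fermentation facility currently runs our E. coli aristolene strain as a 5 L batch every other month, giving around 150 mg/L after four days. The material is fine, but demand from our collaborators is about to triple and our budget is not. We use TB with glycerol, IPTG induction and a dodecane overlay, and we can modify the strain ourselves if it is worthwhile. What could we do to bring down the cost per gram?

The best saving is likely to come from switching to fed-batch in the same vessel, because labour and vessel time usually dominate costs at this scale. You now get about 0.75 g per run, so 450 mg/L would cover the new demand without extra runs. That is a realistic target, though it needs a trial.

- We would use a defined glycerol medium with feeding, at pH 7 and about 30% dissolved oxygen, inducing with 0.1 mM IPTG at an OD of around 30 and producing at 25 to 30°C.
- Keep the overlay at about 10% and check the exhaust with a trap, since stronger aeration can strip product.
- On your side, add a mevalonate pathway with FPP synthase if the strain lacks one, as this is usually the largest genetic gain. With that in place, the synthase is often limiting, especially if farnesol accumulates. If it is under trc, even at high copy, try T7 in a DE3 version of your host, keeping the upstream pathway moderately expressed. The gain ranges from slight to about threefold in batch culture, depending on the enzyme, so compare both promoters in flasks.
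- Screen IPTG and temperature in flasks first, and check plasmid retention at harvest, because longer cultures favour non-producers.

If fed-batch disappoints, one 15 to 20 L batch should cost much less than three small ones, provided a vessel is available. Pooling harvests for purification also saves labour. Cheaper medium or inducer alone will save little.

Could you send us the strain details, including the synthase promoter, and a recent time course, so we can plan one trial run?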